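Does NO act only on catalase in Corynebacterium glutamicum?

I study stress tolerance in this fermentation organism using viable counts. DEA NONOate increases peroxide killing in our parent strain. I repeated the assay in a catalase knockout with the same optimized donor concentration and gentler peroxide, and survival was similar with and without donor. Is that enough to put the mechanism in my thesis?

Try less donor first. In catalase-deficient E. coli, a little NO sensitizes by shutting down respiration, and more adds protection that can erase the difference. Your result could be a similar cancellation, though that is not established for your species.

Use an oxygen probe to find the minimum dose that halts respiration. Test one, two and five times that amount against several peroxide concentrations near the bacteriostatic level. Multiply the surviving fractions for each agent alone. Combined survival consistently below that product, anywhere in the series, means catalase is not the whole explanation.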